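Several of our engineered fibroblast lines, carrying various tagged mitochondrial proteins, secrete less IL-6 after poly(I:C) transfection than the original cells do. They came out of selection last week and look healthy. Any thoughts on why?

With several different proteins giving the same result, my best bet is something shared in making the lines, particularly recent selection. The most useful comparison is an empty-vector line selected alongside them.

- Lingering antibiotic or transduction stress can alter cytokine output in healthy-looking cells. Give them two or three passages without drug, then retest at matched density and similar passage, normalising IL-6 to cell number.
- The selected cells may take up less poly(I:C). Check with labelled poly(I:C), and adjust delivery if it differs.
- Overexpressed mitochondrial proteins or a shared tag may disturb membrane potential, morphology or MAVS signalling. Suspect this if empty-vector cells respond normally, then test a mitochondrially targeted tag alone and try lower expression.
- Selection may have enriched a poorly responding subpopulation, especially if few cells survived. Fresh, independent pools would address that.

After the recovery period, compare parental, empty-vector and engineered cells using mock transfection, poly(I:C), and IL-1β or TNF. Measure IL6 and IFNB1 RNA at 4 to 6 hours and secreted IL-6 at about 24 hours. A defect confined to poly(I:C) points to delivery or RNA sensing, while weak responses to both stimuli suggest a broader NF-κB or cell-state change. Normal RNA with low protein points to cell number, translation or secretion. Test for mycoplasma too, since it alters these responses without obvious signs.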